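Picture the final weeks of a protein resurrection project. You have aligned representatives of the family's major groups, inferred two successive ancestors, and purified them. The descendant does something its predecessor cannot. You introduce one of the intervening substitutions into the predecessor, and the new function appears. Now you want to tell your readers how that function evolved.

Sample the family densely before you name that substitution as the cause. Your experiment shows what it can do, but its place in history is inferred. When a few representatives have each acquired a useful residue independently, reconstruction can merge their gains and date them too early. Even correctly recovered ancestral functions offer no protection against this.

Go inside each major group and collect everything usable, particularly from early-branching members. Include transcriptomes and close outgroups. Estimate the tree and the two ancestors again, and draw up a fresh list of changes. For each candidate, read the posterior probabilities at both nodes and count separate origins. Look at codons too: a replacement needing two or three nucleotide changes should send you searching for intermediates, though it disproves nothing. Then repeat the mutagenesis in the revised background.

The evidence for this problem comes from one family, so I cannot give you an error rate. Check your own case by adding sequences in stages and watching whether placement stabilizes. Say "likely cause" when placement and effect both stand, and "sufficient, with timing dependent on sampling" until then.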